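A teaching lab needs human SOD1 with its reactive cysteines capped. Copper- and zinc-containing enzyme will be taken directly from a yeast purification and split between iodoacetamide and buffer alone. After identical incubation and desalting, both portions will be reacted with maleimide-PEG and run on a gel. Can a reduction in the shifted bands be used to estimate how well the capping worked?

A chain shifts when at least one available thiol reacts with maleimide-PEG. Let f be the shifted intensity divided by the total SOD1 intensity in a lane.

Suppose a fraction a of chains can be labeled at isolation. Preparation leaves a fraction p of those still able to react, and capping silences a fraction c of the remainder. Then, approximately,

f = a × p × (1 − c).

Dividing by the signal from as-isolated protein gives p × (1 − c), so that comparison alone cannot separate capping from losses during preparation. This matters for human SOD1 stripped with acidic EDTA and reloaded with metals. It loses most of its labeling, so p cannot be taken as one.

Here the enzyme keeps the metals it acquired in yeast, and both portions receive the same handling. The buffer control therefore measures the same a × p, which cancels:

c = 1 − f(capped) / f(control).

Use this ordinary ratio, and report it as the estimated share of labelable chains blocked by iodoacetamide.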